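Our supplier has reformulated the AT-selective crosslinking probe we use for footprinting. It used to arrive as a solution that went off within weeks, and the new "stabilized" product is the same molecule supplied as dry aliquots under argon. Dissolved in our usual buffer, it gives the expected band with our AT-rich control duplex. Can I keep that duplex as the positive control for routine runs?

Rejecting your control because the label says "stabilized" would confuse a storage change with a structural one. Sequence preference can flip when stabilization removes a DNA-contacting group that favored the original site and excluded others. Your probe is the same molecule in the same buffer, so all those contacts remain.

Keep the duplex. Run it beside an untreated lane, measure crosslinked signal as a share of crosslinked plus uncrosslinked signal, and adjust the dose to stay below saturation. Fresh aliquots may simply be more active than your aging solution was.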